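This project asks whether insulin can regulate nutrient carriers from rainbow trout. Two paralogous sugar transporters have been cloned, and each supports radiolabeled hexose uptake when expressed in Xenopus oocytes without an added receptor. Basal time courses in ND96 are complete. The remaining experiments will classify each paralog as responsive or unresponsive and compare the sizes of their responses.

**Primary condition.** After confirming that neither paralog requires external K⁺, we will perform both hormone exposure and uptake in potassium-free saline (98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4). Although the carriers come from fish, the receptor belongs to the oocyte. ND96's 2 mM K⁺ can therefore mask a severalfold effect and invert the comparison.

**Groups.** Oocytes will receive vehicle or 50 nM to 1 μM insulin for 30 minutes at 25°C, followed by up to 60 minutes of linear uptake. A matching ND96 series will be secondary. Every condition will have water-injected blanks.

**Estimates.** From blank-corrected basal uptake B and stimulated uptake S, we will tabulate S/B beside S − B for each buffer. Both are needed because omitting K⁺ may move one paralog's baseline more than the other's.

**Interpretation.** An unresponsive classification requires a demonstrated rise in phospho-Akt. Support for this approach comes mainly from urate carriers, so the paired buffers will test whether it extends to ours. Magnitudes will not be extrapolated to living trout.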